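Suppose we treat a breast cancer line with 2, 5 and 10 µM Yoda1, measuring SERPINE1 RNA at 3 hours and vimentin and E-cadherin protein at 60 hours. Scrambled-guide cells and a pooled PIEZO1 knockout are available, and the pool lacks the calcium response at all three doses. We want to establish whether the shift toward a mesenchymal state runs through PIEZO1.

Measure every endpoint in both genotypes against time-matched vehicle. To see why, suppose the channel multiplies a marker by C and other routes multiply it by B. Controls change by CB, and true nulls change by B. The retained fraction is therefore

R = log(knockout fold change)/log(control fold change) = log B/(log C + log B).

Brief calcium recordings never determine B, which may differ between transcripts and proteins. R often approaches zero even after days, but labs obtain differing answers, so estimate yours with replicates. Functional cells also inflate a pool's R, so off-target claims require validated null clones.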